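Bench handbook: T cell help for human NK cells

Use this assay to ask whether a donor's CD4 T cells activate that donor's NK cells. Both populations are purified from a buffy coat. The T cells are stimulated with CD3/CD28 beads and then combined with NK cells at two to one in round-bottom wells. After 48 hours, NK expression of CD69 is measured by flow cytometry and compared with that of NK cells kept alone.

1. Verify NK purity, since stray T cells would also take up dye.
2. Before combining the cells, label the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. This is essential because anywhere from a few percent to over a third may acquire CD3, and many may become CD4-dim.
3. Seed NK-only and mixed wells from that batch for comparability. Include unlabelled NK cells to test dye effects and T-only wells to test background.
4. Collect with EDTA and pipetting to release attached cells. Stain for viability, CD56, CD3, CD4 and CD69, avoiding FITC, whose channel CFSE occupies.
5. Count live, single, CFSE-positive cells as NK cells and confirm CD56. Retain CD3-positive and CD4-dim events, which probably contacted T cells. Wide pulses with full T cell brightness suggest conjugates.
6. Record each donor's fraction f that a CD3-negative, CD4-negative gate would lose. Its error is f × (CD69 percentage in retained cells − CD69 percentage in excluded cells). Measure this, because the expected underestimate is inferred and donor evidence is limited.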